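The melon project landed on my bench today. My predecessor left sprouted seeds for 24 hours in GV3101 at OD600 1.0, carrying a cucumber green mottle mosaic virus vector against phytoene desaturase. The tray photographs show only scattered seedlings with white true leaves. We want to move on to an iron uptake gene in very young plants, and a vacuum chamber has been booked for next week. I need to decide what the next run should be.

Sparse bleaching looks like poor delivery, yet these seeds may have had too many bacteria. A density suited to a quick leaf injection can reduce success severalfold when seeds sit in it all day. The chamber can wait until I have tried diluting, because soaking alone may be enough.

My best guess is 0.4, but I cannot assume that is the peak for this melon. I'll grow selective cultures at 28°C for roughly 24 hours and resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Then I'll prepare OD600 0.2, 0.4, 0.6, 0.8 and 1.0, calculating each stock volume as bath volume times target OD divided by stock OD. Replicate lots of germinated seed will all get the same plain one-day soak.

Each level needs an empty-vector partner, since heavy inoculation can mimic bleaching. Two weeks after sowing, I'll record survival and white true leaves. The winner is whichever density yields the most usable silenced seedlings per starting seed. That count says nothing about knockdown depth, so the iron gene will still need RT-qPCR in roots.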